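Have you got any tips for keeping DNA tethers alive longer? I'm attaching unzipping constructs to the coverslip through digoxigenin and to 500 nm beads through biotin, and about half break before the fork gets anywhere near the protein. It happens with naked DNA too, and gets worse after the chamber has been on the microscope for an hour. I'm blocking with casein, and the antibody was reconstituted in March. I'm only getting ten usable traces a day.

I'd start with fresh anti-digoxigenin, since that link is usually the weakest and reconstituted antibody deteriorates in the fridge. Coat at about 20 to 200 µg/mL for 10 to 30 minutes before adding casein, and freeze the rest in single-use aliquots.

The decline over an hour could also be oxidative damage, which trapped polystyrene beads promote. Add an oxygen scavenger such as 2.5 mM protocatechuic acid with 10 to 50 nM nuclease-free protocatechuate dioxygenase, seal the chamber, and minimise laser power and illumination. Silica beads help too.

To separate these, make two chambers each with old and new antibody, testing one immediately and leaving the other off the microscope for an hour. Improvement with new antibody points to the anchor, while decay only on the microscope points to light or heating. If both decay on the bench, suspect nuclease in the casein or buffers, and try fresh solutions with nuclease-free BSA.

If breaks cluster at one position or just as unzipping begins, check for nicks or incomplete ligation on a denaturing gel, and avoid UV when purifying the construct.

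Should the anchor still fail, use a handle carrying multiple digoxigenins, or attach covalently by click chemistry. Meanwhile, unzip faster on the way to the protein to cut time under load, and swap chambers every 45 minutes.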